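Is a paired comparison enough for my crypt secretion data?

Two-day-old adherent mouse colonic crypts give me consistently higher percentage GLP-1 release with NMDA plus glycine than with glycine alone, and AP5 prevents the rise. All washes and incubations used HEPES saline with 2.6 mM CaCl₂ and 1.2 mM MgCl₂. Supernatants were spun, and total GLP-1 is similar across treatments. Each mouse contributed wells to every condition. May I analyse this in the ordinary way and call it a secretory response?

Yes, use your paired analysis and report it as secretion. Average the replicate wells for each mouse, subtract the glycine-only value from the NMDA value, and give the mean difference with its confidence interval. Compare NMDA with and without AP5 directly as well.

The artefact to think about in this kind of assay arises when people remove Mg²⁺ to unblock the receptor. Plated crypts may then peel away rapidly despite the calcium, leaving less hormone in the lysate and an exaggerated percentage. The evidence for that is slim, though anyone can check by counting the same fields before and after incubation. You kept 1.2 mM MgCl₂ in every solution, so that trigger was never present. Your usual look down the microscope is sufficient.

Nor does the magnesium make a positive result implausible. Its block is incomplete and weakens as cells depolarize. It would have made a negative result hard to interpret, but you have an antagonist-sensitive response and no reason to change buffers.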